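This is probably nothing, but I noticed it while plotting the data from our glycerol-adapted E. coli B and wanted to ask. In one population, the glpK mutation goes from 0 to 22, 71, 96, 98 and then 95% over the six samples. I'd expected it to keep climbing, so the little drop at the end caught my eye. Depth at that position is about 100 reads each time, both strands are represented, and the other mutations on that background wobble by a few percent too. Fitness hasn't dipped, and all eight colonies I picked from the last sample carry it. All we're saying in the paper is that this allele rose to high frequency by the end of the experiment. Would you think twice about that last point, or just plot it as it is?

Plot it as it is. A change from 98% to 95% at that depth is a difference of about three reads, which is ordinary sampling noise. The 95% confidence interval for 95 reads out of 100 runs from roughly 89% to 98%, so your last three points are all consistent with a plateau at around 96%. An allele that high also has very little room left to climb.

The similar wobble in the linked mutations, the steady fitness and the eight positive colonies all fit that picture, and your statement that the allele rose to high frequency is well supported. I would keep that wording rather than say it fixed, since a small minority without it may remain.

If you want to stop readers pausing over the dip, add binomial error bars (Wilson intervals behave well near 100%) and give the approximate depth in the legend. No further sequencing is needed.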